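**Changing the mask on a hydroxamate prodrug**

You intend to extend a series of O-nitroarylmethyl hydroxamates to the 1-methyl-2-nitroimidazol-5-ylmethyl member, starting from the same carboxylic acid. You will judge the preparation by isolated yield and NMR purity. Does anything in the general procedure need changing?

**Likely trouble:** Standard coupling needs an alkoxyamine that, for this mask, is known from practice to be unstable.

**Action:** Protect the other nitrogens, prepare the hydroxamic acid, and alkylate that. Use sodium hydride (1.5 equivalents, dry DMF, −5 °C, 10–20 minutes), followed by the chloromethyl nitroimidazole (1.1 equivalents, room temperature, 18 hours). Avoid contact with this alkylator, and limit runaway risk with small, unheated batches. Yields are about 70–85% on di-Boc panobinostat. Try other scaffolds on a small portion, and proceed when carbon NMR confirms O-alkylation.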